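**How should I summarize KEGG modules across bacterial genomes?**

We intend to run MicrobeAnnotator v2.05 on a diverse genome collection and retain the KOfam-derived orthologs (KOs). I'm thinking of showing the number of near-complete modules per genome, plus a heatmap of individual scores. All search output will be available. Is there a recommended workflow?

**Best answer:** Clean the calls before drawing either figure. That release lets through hits to KOfam profiles lacking bit score thresholds, including many with e-values above 1. Your counts would hardly change, but about an eighth of the modules in your heatmap would have raised scores, and some short ones would look complete on poor evidence.

Pull the KOs without thresholds from your copy of KOfam and join that list to your annotations. No overlap means no deletions. If there is overlap, review the e-values and discard those calls. Recompute with the lowest e-value accepted hit left for each protein. Shade changed cells as unresolved, since discarding can lose real genes.

You can also gain roughly 13% more annotated genes from profiles that have thresholds. Filter each unannotated protein's raw hits to e-value ≤ 1e-5 and bit score ≥ half the threshold. If exactly one KO remains, assign it, remembering that it has less support than a passing hit.

Draw both figures from that version, and check alignments, conserved domains and adjacent genes before highlighting a short module or rescued call.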